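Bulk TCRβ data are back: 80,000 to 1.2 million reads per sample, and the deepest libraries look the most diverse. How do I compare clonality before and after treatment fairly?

Downsample every sample to the same depth before comparing, because deeper libraries pick up more rare clones and more errors. Keep productive, error-corrected rearrangements, subsample without replacement to the smallest remaining total (80,000 or somewhat below), repeat about 100 times, and average each metric. In R, immunarch or vegan will do this. If you have UMIs or template counts, subsample those instead, since reads include PCR copies.

I'd use Simpson clonality, the square root of the summed squared clone frequencies, as the main measure because it is fairly insensitive to depth. Add the fraction occupied by the top ten clones, and report richness or Shannon clonality only at matched depth. Compare within patients, using paired plots and a Wilcoxon signed-rank test.

If one poor library sets the floor, repeat the analysis at a higher depth without that pair. To find individual clones that expanded, use the full molecule counts with a beta-binomial or Fisher test and FDR correction, remembering that a clone missing from a shallow baseline isn't necessarily new.

Check T cell input as well, because downsampling reads won't correct for a library made from fewer cells. Plot your final metric against input, original depth and batch. If any of those tracks with timepoint, it could masquerade as a treatment effect.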